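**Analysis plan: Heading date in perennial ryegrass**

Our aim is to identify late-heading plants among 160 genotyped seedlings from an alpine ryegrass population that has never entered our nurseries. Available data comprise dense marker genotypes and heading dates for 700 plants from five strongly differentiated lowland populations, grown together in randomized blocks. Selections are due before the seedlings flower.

We will rank seedlings by genomic BLUP, fixing only the overall mean and using block-adjusted dates that retain population differences. The relationship matrix will span all 860 plants.

Fixed population effects generally erode accuracy within populations missing from training, and fixed principal components occasionally cause large losses. Random cross-validation obscures both.

Because outcomes vary between research groups, we will check all three specifications by withholding each lowland population entirely and correlating predictions with its heading dates. We will review average and worst losses, abandoning the default only for consistent improvement.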